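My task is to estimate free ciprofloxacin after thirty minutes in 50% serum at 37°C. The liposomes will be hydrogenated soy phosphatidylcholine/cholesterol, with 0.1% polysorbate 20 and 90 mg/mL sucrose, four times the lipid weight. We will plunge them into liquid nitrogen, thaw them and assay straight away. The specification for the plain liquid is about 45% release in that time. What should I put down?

Wholesale destruction of the vesicles by ice is the natural fear, but that much sucrose is enough for this recipe. My real difficulty is borrowing a rate from material with a different history. A carrier can survive processing while its load changes state, and only dissolved material drives diffusion outward. Since freezing crystallizes this drug, starting from 45% and adding something for surfactant would overshoot, and I might call a normal batch defective.

Survival itself depends on the surfactant. Sucrose would not prevent agglomeration with polysorbate 80, though polysorbate 20 and Brij 30 are fine, and the difference is unexplained. What ours mainly adds is a burst, about 15–20% at this concentration. The remainder should release at roughly half the unfrozen rate, or about a fifth in thirty minutes.

I will put down about 35%, made up of an 18% burst plus a fifth of the other 82%. The underlying figures are thinly replicated, so I will measure time zero too and check each part separately.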